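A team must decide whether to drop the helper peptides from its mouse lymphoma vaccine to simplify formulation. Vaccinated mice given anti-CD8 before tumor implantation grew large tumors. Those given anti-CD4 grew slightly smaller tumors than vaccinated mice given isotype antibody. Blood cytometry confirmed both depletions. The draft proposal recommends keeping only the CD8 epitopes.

**1. Do these results justify dropping the helper peptides?**

No. Tumors can carry markers of other lineages. If this lymphoma displays CD4, the antibody could restrain it while removing protective helpers, and the effects could cancel. Neither the isotype nor the blood counts exclude this, so the CD4 contribution is undetermined.

**2. What should the team measure first?**

They should stain the implanted stock and tumor from untreated mice with the depleting clone, excluding dead cells and host lymphocytes. The stain needs Fc blocking, an isotype and positive control splenocytes. Slower growth in unvaccinated mice given anti-CD4 would also reveal a vaccine-independent effect, although regulatory T cell removal could explain that.

**3. How can they reach a decision if the lymphoma stains?**

They can knock out its CD4, confirm that growth and vaccine protection persist and that any direct antibody effect disappears, then repeat the depletion. Subtracting unvaccinated controls cannot reliably substitute, because direct killing changes the burden immunity faces. The peptides should stay meanwhile, especially since they may also support priming.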